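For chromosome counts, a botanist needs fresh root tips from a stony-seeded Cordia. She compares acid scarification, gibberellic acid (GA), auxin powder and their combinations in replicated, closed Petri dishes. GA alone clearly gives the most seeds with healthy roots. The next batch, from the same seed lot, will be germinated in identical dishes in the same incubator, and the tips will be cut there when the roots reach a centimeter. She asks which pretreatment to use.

**When can a dish screen point to the wrong pretreatment?** It can mislead when the seed is destined for watered, draining soil. Chemicals that stay beside the seed in a dish can wash away there. GA alone may then fail, perhaps because too little crosses the intact stone, while a combination that looked poor succeeds. Such a move calls for testing in production containers before any component is discarded.

**Does that concern apply to her root tips?** It does not, because her seeds remain in closed dishes until harvest. The screen already reproduced the moisture, temperature and chemical contact of the real job, and it measured the thing she needs. A pot trial would spend months on conditions these seeds will never meet.

**How should she proceed?** She should use GA alone at the dose and soaking time she screened, leaving out the acid and powder. Dividing the number of roots required by the fraction of GA-treated seeds that gave usable roots tells her how many to start, with a few extra for chance variation.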